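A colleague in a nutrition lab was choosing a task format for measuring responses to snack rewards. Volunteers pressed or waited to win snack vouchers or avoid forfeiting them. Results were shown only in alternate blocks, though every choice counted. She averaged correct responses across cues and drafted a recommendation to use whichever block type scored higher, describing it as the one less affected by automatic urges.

Such averages arise from four conditions that can move in different directions. Hiding results tends to suppress pressing mainly for loss cues, so accuracy can improve while Pavlovian bias climbs, possibly by around 40%. She should expect more bias without feedback, although evidence is slight and snacks may differ. To check, she should plot all four accuracies and compare (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) between block types, allowing for block order. An increase would not establish stronger urges, since extra caution could explain it as readily as lowered perceived control.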